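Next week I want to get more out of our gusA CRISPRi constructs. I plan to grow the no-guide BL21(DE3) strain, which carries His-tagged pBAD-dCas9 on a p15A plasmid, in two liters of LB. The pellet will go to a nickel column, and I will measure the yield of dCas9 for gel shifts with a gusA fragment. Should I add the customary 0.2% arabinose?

That dose causes trouble when guides are scored by GusA activity in these cells. It lowers activity even without a guide, and the best guides give about 100-fold knockdown uninduced anyway. But this culture is going onto a column, and its GusA activity enters none of my measurements. What I need is plenty of dCas9, and robust amounts appear only with arabinose. Skipping induction would just cost me protein. I will grow to mid-log phase, add 0.2% arabinose and purify as usual.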